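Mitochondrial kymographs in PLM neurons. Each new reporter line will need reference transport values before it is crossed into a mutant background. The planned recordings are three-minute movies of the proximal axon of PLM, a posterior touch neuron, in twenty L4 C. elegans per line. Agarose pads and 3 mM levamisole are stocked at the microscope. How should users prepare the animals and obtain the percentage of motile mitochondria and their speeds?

1. Leave out the levamisole. At 3 mM it takes the moving fraction in these neurons from roughly a fifth, under drug-free membrane restraint, to roughly two fifths. The rise comes from the drug itself, so putting treated worms in a chip does not remove it. The drug is also the likelier reason, ahead of the mount, that anterograde movement is slower on levamisole pads.

2. Trap each larva under a flexible PDMS membrane. A pressure of 14 psi is workable.

3. Use the same pressure, proximal segment and movement threshold for all lines, so that differences in handling are not mistaken for differences between reporters.

4. Verify in each line that jitter is below threshold and that faint, small movers are equally visible. Jitter adds false movement, while poor signal hides real movement.

5. Divide moving by total mitochondria for each worm. Tabulate speed separately for each direction, since how many move and how fast are different properties.

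6. Record the pressure beside the results, because compression may itself damp motility. Adopt these drug-free values as the reference, and image the later crosses the same way.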